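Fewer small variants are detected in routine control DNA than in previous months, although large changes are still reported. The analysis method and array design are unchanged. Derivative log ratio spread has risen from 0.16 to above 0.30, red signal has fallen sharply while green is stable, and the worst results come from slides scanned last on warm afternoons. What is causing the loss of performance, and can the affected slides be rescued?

Ozone degradation of Cy5 is much the likeliest cause. It attacks the red dye on drying and dry slides, spares Cy3 and peaks on warm afternoons. The added noise hides small variants, while large ones have enough probes to survive.

Rescanning cannot restore the dye, and extra gain or looser thresholds won't recover the information. Large calls may stand with confirmation, but negative results are unreliable. Relabel affected samples and hybridize them to new slides.

For the next run:

1. Wash and scan early in the morning, in batches small enough to scan immediately. Keep any waiting slides dark under nitrogen.
2. Fit ozone barrier covers if your scanner accepts them. Alternatively, use acetonitrile followed by Agilent Stabilization and Drying Solution in a fume hood.
3. Measure ozone beside the wash station and scanner, aiming below 5 ppb. If it stays high, use an ozone-scrubbed enclosure.
4. Confirm the cause by scanning a control immediately, then again after an hour uncovered in afternoon air. Selective red loss points to exposure after washing.

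If red is weak even on an immediate, protected scan, check Cy5 incorporation and try a fresh dye lot. If incorporation is normal, have the red laser checked. Resume routine work once control spread is below 0.20 and its known small variants return.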